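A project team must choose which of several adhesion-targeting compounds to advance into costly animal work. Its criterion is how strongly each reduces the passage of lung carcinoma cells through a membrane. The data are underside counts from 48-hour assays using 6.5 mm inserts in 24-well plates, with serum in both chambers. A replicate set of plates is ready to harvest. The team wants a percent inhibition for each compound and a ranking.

The ranking depends on accounting for every cell that crossed.

1. After crossing, a cell can remain on the underside, settle on the floor, or float. Call the first population U and the other two together D. Setting aside division and death, total crossing is T = U + D.

2. Staining misses the fraction f = D/T, so U = T(1 − f).

3. The ratio of treated to control underside counts is therefore the true crossing ratio multiplied by (1 − f treated)/(1 − f control). A compound that loosens cells raises f. It can look inhibitory with crossing unchanged, or inactive with crossing increased. No general value of f exists, so D must be measured for every compound and the vehicle.

4. To obtain U, lift each insert gently, count its underside, and multiply the mean per field by 0.33 cm² divided by the field area in cm².

5. To obtain D, first pellet the lower medium and count viable cells. Fix the floor with 70% ethanol, wash it gently twice with PBS, and average about eight random fields at 100×. Multiply by 1.9 cm² divided by the field area, then add the floating cells. The scaling matters because the floor has about six times the membrane's area. Image all of it if cells are sparse or clumped.

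6. Calculate percent inhibition as 100 × (1 − T treated/T control), using groups with matched serum. Rank on this value, and display U and D beside it. A compound that lowers U but leaves T steady has probably just weakened anchoring.

7. Test the assumption in step 1. Check viability, and repeat with mitomycin C titrated to halt division without killing.

Earlier runs whose lower wells were discarded can rank only underside retention. Even the new ranking does not establish effects on speed or metastasis, so test the leading compounds separately for motility, for example by wound closure.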